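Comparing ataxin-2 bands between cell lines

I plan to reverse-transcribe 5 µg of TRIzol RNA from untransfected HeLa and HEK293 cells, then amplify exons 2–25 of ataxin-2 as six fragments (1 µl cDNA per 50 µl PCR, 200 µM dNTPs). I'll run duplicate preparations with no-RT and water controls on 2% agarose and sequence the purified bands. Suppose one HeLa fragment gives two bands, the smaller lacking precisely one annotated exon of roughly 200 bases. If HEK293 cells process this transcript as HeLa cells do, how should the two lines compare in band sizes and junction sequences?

Follow one ataxin-2 transcript through your procedure. Its exon is included or skipped in the nucleus, generally well before harvest. A few minutes of washing will barely change the accumulated mRNA pool, and TRIzol then denatures both spliceosomes and nucleases. The junctions you copy are therefore those the living cell made.

During reverse transcription, the RNA could fold and let the enzyme jump across a loop, producing a false deletion. Such jumps usually follow short repeats, however, and would be very unlikely to land precisely on both annotated exon boundaries. Your smaller band is much better explained by exon skipping.

In PCR, the shorter copy may amplify somewhat more efficiently, and in late cycles it may pair with a long strand to form a heteroduplex. That can distort brightness or add a faint, slowly migrating band, but it does not alter the junctions. Since both forms amplify from HeLa, the same conditions should recover both from a similar HEK293 mixture.

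If the lines process the transcript alike, you should see the same two bands in HEK293 for that fragment, roughly 200 bases apart and resolvable on 2% agarose. The larger should contain the exon with the same two flanking junctions, and the smaller should have the identical junction joining the upstream exon directly to the downstream one. The other five fragments should also match between lines. Band proportions should be broadly similar, although overall brightness may differ with expression.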